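A marker earns the word "specific" against a limited set of alternatives, and may select strangers elsewhere.

Beads used to purify astrocytes from young mouse forebrain also bring down cells of the myelin-forming lineage, probably because some display the same antigen. Their transcripts are then mistaken for astrocyte products.

In mouse colon, the usual staining rule for dendritic cells also accepts atypical macrophages, which lack the marker normally used to exclude them. Dendritic cells consequently seem more numerous than they are.

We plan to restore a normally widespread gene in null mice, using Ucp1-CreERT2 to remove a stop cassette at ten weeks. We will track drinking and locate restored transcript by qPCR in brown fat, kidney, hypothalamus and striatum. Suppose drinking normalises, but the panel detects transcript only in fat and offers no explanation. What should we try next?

The rescue's location rests on one selector and a few samples. Anything else selected will have its effects misassigned.

| Selector | Intended | Also selected |
|---|---|---|
| Beads | Astrocytes | Myelin lineage |
| Staining rule | Dendritic cells | Macrophages |
| Ucp1-CreERT2 | Brown fat | A few choroid plexus cells |

We might therefore invent a signal from fat that controls thirst. Plexus recombination can accompany negative brain samples, though its physiological importance is unknown.

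These cells cannot be sorted away, and guessing more tissues may miss them. Survey an identically induced tdTomato cross, including intact ventricles, then test labelled sites for cassette removal. If the gene could act there, repeat the rescue with an independent driver. Name the plexus when describing specificity.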